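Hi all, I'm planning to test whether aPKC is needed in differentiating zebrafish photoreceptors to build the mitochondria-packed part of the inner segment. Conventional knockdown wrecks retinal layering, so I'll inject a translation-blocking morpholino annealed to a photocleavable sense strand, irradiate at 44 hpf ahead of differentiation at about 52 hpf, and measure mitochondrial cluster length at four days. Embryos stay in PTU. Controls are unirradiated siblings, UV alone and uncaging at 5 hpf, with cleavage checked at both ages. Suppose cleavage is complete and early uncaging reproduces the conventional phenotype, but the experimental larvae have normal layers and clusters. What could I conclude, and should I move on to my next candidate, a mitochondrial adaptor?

Uncaging at 5 hpf and at 44 hpf releases the same morpholino, but into cells with very different histories. The early embryo has yet to build its retina, so blocking translation deprives that tissue of new aPKC while repeated divisions dilute what was already made. By 44 hpf, the retinal neuroepithelium has been making aPKC normally and concentrating it apically, and the future photoreceptors are at or near their last division. A morpholino removes none of that protein. With little dilution and only eight hours before differentiation, the existing pool could be enough to build the inner segment.

Do the controls exclude this? Complete cleavage at both ages disposes of poor light penetration in the older embryos. UV alone covers irradiation effects, unirradiated siblings cover leakage, and PTU is shared across groups. The early phenotype shows that the released morpholino works when given a head start. None of these shows that aPKC protein falls after late release, when growth has also lowered the amount of morpholino per cell. Normal layering is no help either, because I would expect it both from a well-timed knockdown and from no knockdown at all.

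So normal clusters would tell me only that releasing this morpholino at 44 hpf does not change their length at four days. aPKC could be dispensable, but I do not know its lifetime in these cells, and persistence is a serious risk.

I would hold off on switching to the adaptor and add one measurement: immunostain for aPKC in the photoreceptor layer of late-uncaged and unirradiated siblings at about 52 hpf, 72 hpf and four days, using an antibody that recognises both aPKC paralogues. If the protein is largely gone while the clusters are forming and they still reach normal length, I would conclude that a substantial requirement is unlikely and move on. If it persists, or disappears only after the clusters form, I would treat the question as untested and attack the protein's activity directly, with an inducible dominant negative in photoreceptors.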